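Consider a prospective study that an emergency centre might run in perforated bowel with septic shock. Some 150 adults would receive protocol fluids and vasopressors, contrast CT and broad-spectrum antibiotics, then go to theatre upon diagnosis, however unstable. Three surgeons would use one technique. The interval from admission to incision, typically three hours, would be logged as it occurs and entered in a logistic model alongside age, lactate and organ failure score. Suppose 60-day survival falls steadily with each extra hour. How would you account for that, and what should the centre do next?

Until a perforation is controlled, bowel contents keep contaminating the peritoneum. Antibiotics and vasopressors cannot stop that leak, so each hour plausibly deepens shock and organ injury.

The main alternative is that later patients were older or sicker to begin with. To explain a steady gradient, that imbalance would have to be strong and persist after adjustment for age, lactate and organ failure score. The usual route, holding unstable patients back for resuscitation, is closed by the protocol. Conspicuously ill patients may even be diagnosed sooner, which would understate the harm of delay. Some residual confounding from frailty or subtle presentations is possible, but is unlikely to explain the whole trend.

Slow diagnosis could also delay antibiotics. That might contribute to the estimate, although protocol treatment should limit it, and recorded administration times allow a check.

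The likeliest account is that delayed source control itself reduces survival, with the exact hourly effect less certain than its direction. The centre should shorten admission to incision through immediate CT and reporting, early surgical and anaesthetic alerts, and priority theatre access, with antibiotics and resuscitation proceeding in parallel. It should then audit intervals and adjusted 60-day survival. Deliberately randomising patients to wait would be unjustified.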